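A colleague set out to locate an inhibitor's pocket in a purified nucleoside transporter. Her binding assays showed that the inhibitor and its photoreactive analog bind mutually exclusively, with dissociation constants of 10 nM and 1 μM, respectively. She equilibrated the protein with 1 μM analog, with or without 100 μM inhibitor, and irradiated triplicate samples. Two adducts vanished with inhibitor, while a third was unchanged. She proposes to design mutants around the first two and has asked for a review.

Her selection is sound. Discarding an unprotected adduct is risky when a weak parent cannot displace a tighter probe, or when the two can occupy a pocket together. Under those conditions, even a 100-fold excess can leave a real site labeled.

Her binding data exclude both possibilities for this pocket. The inhibitor binds a hundred times more tightly than the analog, and their binding is mutually exclusive. The expected fraction of labeling remaining is (1 + P/Kp)/(1 + P/Kp + L/KL), where P/Kp and L/KL are the free analog and inhibitor concentrations divided by their dissociation constants. Her nominal concentrations give 2/10,002, which is effectively zero. Even if detergent took up nine tenths of the inhibitor, protection would be nearly complete. The unchanged adduct therefore does not report the pocket she wants.

She should set it aside, dock both compounds near the two protected residues, and mutate the side chains lining that cavity. For each mutant, she should measure uptake without inhibitor as well as inhibitor potency.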